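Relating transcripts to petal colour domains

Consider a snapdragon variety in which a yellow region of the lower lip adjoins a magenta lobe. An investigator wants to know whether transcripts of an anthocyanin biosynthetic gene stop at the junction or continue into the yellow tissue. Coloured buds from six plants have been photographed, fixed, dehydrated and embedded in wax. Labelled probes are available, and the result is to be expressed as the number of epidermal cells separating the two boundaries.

Image each section twice, first in wax and again after hybridization. Although both pigments are soluble, snapdragon anthocyanins and aurones can withstand embedding, fading only during dewaxing and the steps that follow. The first image thus records colour in the very cells to be probed, which a picture of a curved, unshrunken petal cannot readily do.

Cut across the junction, using tissue free of tracking dye. Photograph the dried, unstained sections in brightfield with constant exposure and white balance, logging position and orientation. Review every image before dewaxing, as there is no second chance. Colour should occupy the expected layer consistently in successive sections.

Hybridize alongside a sense control, revisit the fields, and superimpose the pairs using anatomical features. Trace each boundary separately and count the cells between them across flowers. Treat offsets as unresolved if they fall below the error at landmarks excluded from alignment. Pigment may also persist after its transcripts decline.

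The fidelity of retained colour has not been quantified, so verify fine distinctions in fresh tissue. Where colour is missing or diffuse, use landmarks in the fresh photographs.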